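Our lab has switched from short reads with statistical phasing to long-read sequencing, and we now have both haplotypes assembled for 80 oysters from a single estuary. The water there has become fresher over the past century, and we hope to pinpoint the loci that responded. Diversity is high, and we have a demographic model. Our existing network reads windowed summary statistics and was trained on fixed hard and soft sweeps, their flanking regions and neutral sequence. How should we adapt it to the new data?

The most valuable update is to teach it sweeps that have not finished. Better haplotypes cannot supply a category the network never learned. Given a hard sweep at intermediate frequency in the exact middle of a window, it will generally answer "linked" and only occasionally "soft", sending you to look for a target next door.

Build a nine-class training set from your five categories plus partial hard, partial soft, partial-hard-linked and partial-soft-linked. Start with 2,000 replicates of each under the estuary's demographic model. Sample partial-sweep endpoints uniformly over 0.20 to 0.99, and let soft sweeps begin at up to 0.20. Of 11 subwindows, the sixth holds the selected site, except in linked replicates, where you choose another at random.

Copy your assemblies' gaps and estimated ancestral-allele error rate into the replicates. Include iHS and SAFE summaries with your usual statistics, normalize each across subwindows, and retrain.

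Expect to go from missing most partial hard sweeps to finding most, with similar accuracy on the old categories. Experience elsewhere is uneven, so verify this by comparing the old and new networks on oyster simulations withheld from training.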